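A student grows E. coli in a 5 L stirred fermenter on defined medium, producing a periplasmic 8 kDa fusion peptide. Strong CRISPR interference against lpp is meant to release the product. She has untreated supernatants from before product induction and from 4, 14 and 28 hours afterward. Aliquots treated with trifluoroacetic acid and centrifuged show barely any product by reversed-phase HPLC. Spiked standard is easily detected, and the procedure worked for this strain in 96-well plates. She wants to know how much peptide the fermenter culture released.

**Question 1. Do the chromatograms establish that release was poor?**

No. Strongly Lpp-depleted cells in stirred tanks shed outer membrane vesicles. These probably enclose the peptide and resist acid, so almost all the product can be missed. A spike shows only that free peptide is detectable. Success in plates does not transfer either, possibly because extra magnesium and calcium in reactor medium stabilize vesicles. Enclosure and the role of these ions are inferences, based on one peptide in one host.

**Question 2. How should she measure the titer?**

She should use SDS, which dissolves membranes, on the whole supernatant.

1. Take cell-free supernatant from each time point without acid precipitation, filtration or ultracentrifugation.
2. Heat it in SDS sample buffer and run several dilutions on a 10–20% Tricine gel. Every gel needs a purified peptide dilution series, and the preinduction sample reveals comigrating host proteins.
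3. Stain with Coomassie and quantify the intact band, leaving out fragments and any dilution outside the standards' linear range.
4. Divide micrograms in the band by microliters of original supernatant loaded to obtain g/L. Multiply by the liquid volume fraction to express this per liter of broth.

If the band's identity is uncertain, she should confirm it by immunoblot or mass spectrometry.

**Question 3. When can she trust HPLC, and how can she explain a mismatch?**

HPLC is more precise, but she should adopt it only when it matches the gel within replicate error at 4, 14 and 28 hours. Any new extraction, including urea, or change in medium, scale or knockdown strength requires another comparison.

A clear band with little HPLC signal suggests failed recovery, so she reports the gel estimate, noting that purification may recover less. She can blot for OmpA against a control without knockdown and estimate lysis from extracellular DNA. Raised OmpA with little lysis points to vesicles, which electron microscopy can confirm.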